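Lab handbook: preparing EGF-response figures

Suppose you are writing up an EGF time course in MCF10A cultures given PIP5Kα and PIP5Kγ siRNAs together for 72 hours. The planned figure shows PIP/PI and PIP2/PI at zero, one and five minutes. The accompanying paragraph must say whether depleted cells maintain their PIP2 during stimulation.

1. Plot PI first, corrected solely against its internal standard. This knockdown lowers measured PI without significantly harming viability, and any per-cell decline masks PIP2 loss and mimics PIP accumulation.

2. Calculate knockdown-versus-control confidence intervals at each time from three or more matched experiments. Claiming maintenance requires excluding PI shifts that would reverse the claim.

3. Where PI fails, check substitutes for precision. Protein and other phospholipids cannot reliably resolve changes near 20% here.

4. Without a usable denominator, write "undetermined" and schedule 30-minute inhibitor treatments with their own PI check.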